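A test that leaves out a cue or a strain can miss whatever depends on it. Dormant darkling beetles tossed into the air may make no attempt to fly, and so appear flightless. Stand them on a wet tile surrounded by water, however, and they take off, probably because they now have a reason to leave.

In cultured human cells, blocking RNA splicing hinders the formation of stress granules, clumps of RNA and protein that appear under adversity. Resting cells have almost none to lose, so the defect shows only when a stressor is added. The quiet test conceals an ability in the beetles and a weakness in the cells.

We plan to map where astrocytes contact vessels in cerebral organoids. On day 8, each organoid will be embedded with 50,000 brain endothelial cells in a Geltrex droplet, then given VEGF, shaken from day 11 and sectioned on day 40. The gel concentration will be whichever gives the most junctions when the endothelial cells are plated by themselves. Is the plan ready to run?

The concentration is being chosen in simpler surroundings than it will serve in, so both abilities and weaknesses may stay hidden. Dense gel without an organoid is like the tossed beetle, lacking the circumstance in which it performs. Dilute gel on a plate is like the resting cell, spared the stress that exposes it. The plate will favour about 40%, and droplets that soft are likely to break before any contacts can be mapped.

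The organoid's contribution has to be known, since neither analogy predicts it. The droplet is a temporary carrier, and as it degrades and the tissue expands, endothelial cells reach the surface, connect there and grow inward. Poor networks in gel alone therefore don't disqualify a concentration. Change the plan to start at 80%, mixing 20 µL of Geltrex with 5 µL of cell suspension on ice. This still gives networks on organoids, whereas 60% droplets already break easily during collection and shaking.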